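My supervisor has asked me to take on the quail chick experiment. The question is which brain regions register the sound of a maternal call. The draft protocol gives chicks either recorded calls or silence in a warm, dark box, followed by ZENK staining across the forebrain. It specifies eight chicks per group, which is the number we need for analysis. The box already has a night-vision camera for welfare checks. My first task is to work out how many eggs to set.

Chicks may run toward calls even in darkness, and movement induces ZENK, so I could mistake running for hearing. I need eight awake, silent, motionless chicks per group. With zebra finches I would tentatively expect to lose half or more. For quail, I must pilot, measure the usable fraction p, and hatch about 8/p per group.

That camera will determine inclusion. I will count steps and wing movements blind, including the preceding hour, and fix a cutoff from resting controls before staining. Then I will compare still chicks only, reporting movers separately.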